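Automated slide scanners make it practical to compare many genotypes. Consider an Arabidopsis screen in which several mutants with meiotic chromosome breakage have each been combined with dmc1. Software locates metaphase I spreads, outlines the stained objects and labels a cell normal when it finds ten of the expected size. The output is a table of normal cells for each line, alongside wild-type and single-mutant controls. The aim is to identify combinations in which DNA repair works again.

Ranking the lines by their share of normal cells is the obvious starting point. It can overstate rescue, however, because a univalent with a broken chromatid may still form one object of the right size. Scanning more such cells only makes the wrong answer more precise.

Set the scanner to retrieve anaphase II and early telophase II, when sisters have come apart, and confirm the staging by eye. Exclude metaphase II from this class. Relax any size filter that discards small fragments as debris. Gather some 50 cells or more per genotype over several plants, and export fragment counts, bridges and each plant's fraction of fragmented cells.

Accept a line as repaired when these late scores are close to those of dmc1 and break formation has been demonstrated. Cross-check seeds per silique against both parents, expecting full rescue to reach only the modest fertility of dmc1.

Cohesion is the likely cause of the concealment, though direct evidence is lacking. Retain the original table to measure each line's discrepancy between divisions.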